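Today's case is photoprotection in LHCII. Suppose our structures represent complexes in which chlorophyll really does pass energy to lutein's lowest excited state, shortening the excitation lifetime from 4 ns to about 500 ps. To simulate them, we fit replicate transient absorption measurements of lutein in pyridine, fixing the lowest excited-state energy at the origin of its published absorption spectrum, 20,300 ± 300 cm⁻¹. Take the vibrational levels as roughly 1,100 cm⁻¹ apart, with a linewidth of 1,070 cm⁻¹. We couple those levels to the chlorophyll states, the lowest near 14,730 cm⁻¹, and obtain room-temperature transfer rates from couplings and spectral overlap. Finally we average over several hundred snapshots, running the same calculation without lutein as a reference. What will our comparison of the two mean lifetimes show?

Let's draw the energy ladder first. Chlorophyll sits at 14,730 cm⁻¹, and we have put lutein's lowest level at 20,300 cm⁻¹. Which state does that absorption origin belong to? Lutein's visible absorption comes from the bright second excited state, S₂. Its lowest excited state, S₁, is essentially dark in one-photon absorption and lies at roughly 14,000 cm⁻¹. We have given S₁ the energy of S₂.

That leaves transfer uphill by about 5,570 cm⁻¹, which is five linewidths or about 27 times the thermal energy at room temperature. The vibrational ladder cannot help, because it climbs upward from the origin. Higher chlorophyll states narrow the gap, but they have correspondingly little thermal population. To shorten 4 ns to 500 ps, we need an added decay rate of 1.75 per nanosecond, and our overlap will fall far short. Broad Lorentzian tails might leave a trace of artificial transfer, but rates obeying detailed balance will be negligible.

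Could ordinary uncertainty in the energy move us into or out of resonance? The ±300 cm⁻¹ is small beside the linewidth and only about a twentieth of the gap, so it cannot rescue the overlap. Neither can fluctuations among snapshots. Replicate transient absorption fits may still look good, because they mainly constrain kinetics and gaps between excited states, so other fitted energies can absorb the offset.

Our two mean lifetimes will therefore be nearly identical, both about 4 ns, and we will wrongly conclude that lutein does not quench. We should refit with S₁ near 14,000 cm⁻¹, constrained by near-infrared S₁-to-S₂ transient absorption or two-photon excitation, and keep 20,300 cm⁻¹ for S₂. Recalculating the overlaps should then restore quenching, approaching 500 ps if our couplings are accurate.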